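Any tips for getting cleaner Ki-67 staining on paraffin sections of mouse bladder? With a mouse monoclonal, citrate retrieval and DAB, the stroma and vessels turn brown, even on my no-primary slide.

Your anti-mouse secondary is most likely binding endogenous mouse IgG, which is abundant in stroma and vessels. The cleanest fix is a rabbit monoclonal Ki-67, such as SP6 or D3B5, with an anti-rabbit HRP polymer. Start around 1:200 overnight at 4°C, after 20 minutes of hot citrate at pH 6 and blocking in 5% normal goat serum. If you need to keep your current antibody, use a mouse-on-mouse kit, preferably polymer based.

Endogenous peroxidase is the next suspect, especially if red cells are brown. Quench with fresh 3% hydrogen peroxide for 10 minutes. If you use ABC detection, endogenous biotin can also contribute, which an avidin/biotin block or a polymer system solves.

To separate these in one run, take retrieved sections without primary and give one DAB alone, one ABC plus DAB if applicable, and one the full detection system. Color with DAB alone means peroxidase, color appearing with ABC means biotin, and color only when the secondary is included points to IgG.

Include mouse intestine as a positive control and time the DAB on its crypts. Normal adult urothelium barely proliferates, so a properly stained healthy bladder may have almost no positive nuclei.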